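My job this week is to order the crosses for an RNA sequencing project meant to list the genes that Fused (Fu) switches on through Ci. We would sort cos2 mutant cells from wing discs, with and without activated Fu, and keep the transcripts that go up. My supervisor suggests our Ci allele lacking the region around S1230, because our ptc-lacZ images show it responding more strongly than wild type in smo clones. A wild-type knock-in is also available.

Those bright clones had Cos2. Once it is gone, losing a Fu site cluster usually means no stimulation or even inhibition, however hyperactive the allele was before. Real targets could go down, and our filter would discard them. I should use intact Ci, which Fu still stimulates strongly without Cos2, or keep Cos2 with the deletion. This pattern has not been widely tested, so before sequencing I will image both alleles in both backgrounds, calculate border-normalized ptc-lacZ with Fu minus without, and proceed only with a combination that clearly rises.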